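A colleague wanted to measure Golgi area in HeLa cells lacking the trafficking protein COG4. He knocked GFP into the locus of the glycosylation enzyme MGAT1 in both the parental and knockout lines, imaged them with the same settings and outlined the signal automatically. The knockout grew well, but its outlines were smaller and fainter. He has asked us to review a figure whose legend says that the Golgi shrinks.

Repeat the measurement with a marker outside the glycosylation machinery, preferably one that has already worked in this knockout. MGAT1 stays in the Golgi through retrograde transport, which requires COG4, so its signal can fade while the cisternae remain. Good growth does not exclude this, and a smaller tag would not prevent it. Staining for the matrix protein GM130 is a reasonable start. Confirm that it outlines the same Golgi region as MGAT1 in parental cells, then compare its total and Golgi-associated fluorescence in both lines before interpreting area.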